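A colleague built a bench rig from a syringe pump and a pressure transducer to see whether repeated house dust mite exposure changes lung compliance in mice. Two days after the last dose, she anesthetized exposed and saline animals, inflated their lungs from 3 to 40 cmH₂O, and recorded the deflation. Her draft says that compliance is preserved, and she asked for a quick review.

These loops cannot support "preserved." Although they reach high pressure, they start with air in the lungs. Expect them to show a deficit of only about 6% where a full-range loop from degassed lungs would show about 35%.

In the next cohort, under deep terminal anesthesia, give pure oxygen for about five minutes and occlude the airway for another five. Inflate slowly to 40 cmH₂O, deflate to −10, and compare ΔV/ΔP on the linear deflation segment, around 3–7 cmH₂O. Pilot this on your rig, checking for leaks, before concluding anything about normal compliance.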